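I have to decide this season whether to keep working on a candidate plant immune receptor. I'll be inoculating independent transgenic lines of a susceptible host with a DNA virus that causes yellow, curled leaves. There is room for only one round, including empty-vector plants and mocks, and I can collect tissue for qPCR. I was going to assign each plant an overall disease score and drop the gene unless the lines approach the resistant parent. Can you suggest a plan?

With only one round, record yellowing and curling as two measurements from the start. Some resistance transgenes may relieve one symptom and leave the other nearly untouched, as is known for one receptor construct in Arabidopsis. An overall score set by the worse symptom would obscure that protection, and you could not recover it from the scores afterward.

1. Use about ten plants per line, and make infected empty-vector plants the benchmark.

2. Grade each symptom from 1 for absent to 5 for severe almost throughout. Do so early and late, for example at 10, 14 and 28 days, and compare each with the benchmark by Mann–Whitney test.

3. Measure viral copies per picogram of total DNA in young tissue at about 8 and 14 days. Divide the control figure by the line's figure.

4. If mocks curl, suspect the transgene. If nothing improves, examine the splice isoform and protein accumulation before dropping it.

Milder symptoms with unchanged virus suggest tolerance. If independent lines carry less virus and show relief of even one symptom, keep the gene, however much healthier the resistant parent looks.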